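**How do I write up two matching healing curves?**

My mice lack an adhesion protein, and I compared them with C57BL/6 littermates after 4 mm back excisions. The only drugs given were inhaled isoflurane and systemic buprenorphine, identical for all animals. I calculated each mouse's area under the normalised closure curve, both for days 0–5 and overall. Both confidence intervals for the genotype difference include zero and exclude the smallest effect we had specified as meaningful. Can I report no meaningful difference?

**Best answer**

Taking overlapping curves at face value is standard, but it can mislead when bupivacaine was injected at the wound. That drug can slow early healing and erase a genotype gap, even with equal dosing and an unchanged closure day. Reports conflict, so anyone using it should check against saline. Your mice had no local anaesthetic, so that concern does not apply and you need no extra arm. Go ahead and report no meaningful difference in closure under these conditions, giving both estimates, their intervals, the strain and the drugs used.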